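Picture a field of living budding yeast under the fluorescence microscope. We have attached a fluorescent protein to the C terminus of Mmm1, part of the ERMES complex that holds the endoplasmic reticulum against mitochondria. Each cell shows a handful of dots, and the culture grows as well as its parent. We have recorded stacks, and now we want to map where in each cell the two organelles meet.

Ask yourselves which membrane holds the protein we labelled. It is the ER, so nothing about a dot guarantees a mitochondrion. Indeed, expect about a quarter of these cells to contain dots with neither a mitochondrion nor detectable ERMES partners.

Would the average warn you? Add one false dot to every fourth cell, and a mean of five or six rises by only about five percent. Yet your map is wrong in every one of those cells.

So put the tag on the C terminus of Mdm12 or Mdm34, at its own locus, and label the mitochondrial matrix in another colour. Section the whole cell every 0.2 to 0.3 micrometres. Then look through individual slices and accept dots on or beside a mitochondrion.

If Mmm1 is unavoidable, apply that test to every dot, ideally with a second subunit, and report the proportions of rejected dots and affected cells. Do measure this, because the frequency is poorly established across strains, and we do not know whether untagged Mmm1 behaves this way.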